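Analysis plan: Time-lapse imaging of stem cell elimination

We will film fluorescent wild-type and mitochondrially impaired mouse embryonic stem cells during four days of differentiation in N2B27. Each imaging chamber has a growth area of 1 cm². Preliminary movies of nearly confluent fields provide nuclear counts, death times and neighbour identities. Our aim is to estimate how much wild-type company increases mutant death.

Analysing only packed chambers could wrongly suggest that neighbours are harmless. Crowding shields mutants, probably by draining the L-proline needed to suppress their pro-survival stress response.

We will therefore film chambers seeded with 10,000, 20,000 and 40,000 total cells, refreshing a fixed volume with 0.2 mM proline daily. Sparse fields within crowded chambers cannot substitute, because they share medium. Mutant death rates across days three and four will be compared with healthy, density-matched monocultures. Because laboratories disagree, we will report each density separately to check whether sparser seeding strengthens elimination.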